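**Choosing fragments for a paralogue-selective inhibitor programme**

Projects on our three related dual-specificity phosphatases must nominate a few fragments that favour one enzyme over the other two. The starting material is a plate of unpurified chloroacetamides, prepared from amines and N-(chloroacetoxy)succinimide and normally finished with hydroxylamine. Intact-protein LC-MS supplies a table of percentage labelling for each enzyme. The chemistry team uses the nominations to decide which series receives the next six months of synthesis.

Do not nominate from percentages alone. Hydroxylamine can abolish the signal of one paralogue while sparing another, and an unreadable enzyme entered as "no labelling" makes a fragment look selective. How often proteins respond this way is unknown, so check all three.

1. **Test each construct before screening.** Run the complete assay with DMSO, hydroxylamine alone, and quenched and unquenched reactions lacking amine. Inspect absolute intensity alongside mass and adducts, because normalised spectra hide signal loss.

2. **Assign each enzyme its own condition.** Retain the quench where signal is preserved. Omit it where signal falls, as long as the unquenched blank is mostly unmodified. Heavy acylation, seen in steps of about 76 Da, calls for less ester or purified products.

3. **Prepare an unquenched master plate.** Add 20 µL of 10 mM amine in DMSO to 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. After an hour, check conversion by LC-MS so that failed reactions are not mistaken for inactive fragments.

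4. **Quench only aliquots destined for tolerant enzymes.** Do so immediately before use, at the concentration tested, since no universally safe level is established.

5. **Screen with controls.** Incubate nominally 50 µM product with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C. DMSO-only wells define normal signal, and reagent-only wells reveal background acylation.

6. **Rank within each enzyme and condition.** Require the expected single adduct to exceed that of the purified parent at matching concentration. Remove compounds that label repeatedly, as this suggests indiscriminate reaction. Comparisons between quenched and unquenched screens cannot demonstrate a preference.

7. **Nominate from purified compounds.** These need no quench, so all three enzymes can be compared under identical conditions. Follow with competitive profiling in lysate, because reactivity or lipophilicity can also increase labelling.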